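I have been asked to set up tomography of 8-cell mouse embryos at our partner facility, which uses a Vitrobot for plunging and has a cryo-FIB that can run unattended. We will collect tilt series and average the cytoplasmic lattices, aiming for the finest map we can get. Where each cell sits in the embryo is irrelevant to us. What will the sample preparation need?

My first instinct is to freeze whole embryos in 7.5% each of DMSO and ethylene glycol, but that commits me to manual milling and few lamellae. Separated blastomeres can be milled automatically, and they vitrify at just 2.33% each. They also give better contrast. I suspect the dose contributes, though hardware and milling might explain much of that.

The low dose is established for CD-1 cells about 35 µm across, on 200-mesh gold R2/2 grids, with a Leica EM GP2. A Vitrobot blots differently, so here it is my starting point and needs checking.

I'll lay everything out beforehand, since I have about 10 minutes from starting dissociation to plunging. With the zona off, the embryos go into 0.5% trypsin with 1 mM EDTA at 37°C for no more than 2 minutes. I'll stop digestion in 4% BSA with 0.5 mM EDTA and free the cells with a 50 µm pipette. Next come 3 minutes in KSOM with 1.75% of each cryoprotectant and 3 minutes with 2.33%. I mustn't skip the second bath, as 1.75% doesn't vitrify them fully. I'll scatter the cells, because clusters vitrify less readily, try a 6-second blot, plunge and mill automatically.

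Simply seeing good ice at 7.5% would tell me nothing about whether I had used too much. So I'll divide the first batch between 2.33% and 7.5%, mill several cells from each identically, and image on one microscope with settings, thickness and defocus matched. I'll score ice and ribosome contrast from coded files. That will show whether dose visibly affects contrast here.

If 2.33% leaves crystals, I'll try 3.5% each. If the two look alike, I'll keep a dose that vitrifies dependably and turn to milling and imaging. If 2.33% is vitreous and consistently clearer, it becomes our protocol.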